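A food microbiologist would naturally assume that any Listeria innocua isolate can be fingerprinted with both standard DNA-cutting enzymes. Yet some whole clones give no pattern with one of them, possibly because their DNA is methylated. Demand both patterns, and long-term residents of a factory vanish from your survey. A rule modelled on typical cases removes a whole class of real ones.

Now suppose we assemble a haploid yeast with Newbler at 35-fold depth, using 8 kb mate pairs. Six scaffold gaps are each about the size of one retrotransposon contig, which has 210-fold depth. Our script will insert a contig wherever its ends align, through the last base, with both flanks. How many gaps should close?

We too have an all-or-nothing entry requirement, and any true case unable to meet it will disappear unexamined. Our isolates are the candidate joins, and our second fingerprint is agreement at the very tip. Sixfold depth suggests six copies collapsed into one contig. In bacterial Newbler assemblies, such a contig often runs on into the flank of just one copy, and so disagrees with the others. If yeast behaves likewise, expect perhaps one closure, with the rest wrongly declared unbridgeable. To check, see whether a rejected tip matches another gap's flank.

The microbiologist can simply keep the isolate, but we must also edit, or we will import sequence from elsewhere. Search the last 1,000 bases of each flank with BLASTN, and accept correctly oriented hits into the gap above 95% identity over the aligned part. Then trim the repeat's disagreeing tip, keep the unique flank, and count each overlap once.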